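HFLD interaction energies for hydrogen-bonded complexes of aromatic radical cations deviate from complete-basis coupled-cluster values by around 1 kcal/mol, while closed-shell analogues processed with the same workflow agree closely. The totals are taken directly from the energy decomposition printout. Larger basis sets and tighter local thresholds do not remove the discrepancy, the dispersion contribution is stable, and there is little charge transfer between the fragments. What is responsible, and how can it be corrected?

The likeliest cause is the reference energy in the printed totals. Open-shell HFLD normally uses a determinant of quasi-restricted orbitals (QROs) built from the UHF solution, and the decomposition reports that determinant's energy. Only the dispersion step needs a restricted determinant, and UHF is the better default for the reference energy. Its advantage may come from the spin polarization that QROs omit, though that explanation is uncertain. Closed shells have no QRO step, and neither basis size nor local thresholds will remove the error it introduces.

I would proceed in this order:

1. Replace the reference contribution. Subtract the fragment UHF energies from that of the complex, using the converged SCF values, and add the existing HFLD dispersion interaction. Keep geometries and counterpoise treatment consistent. If the UHF and QRO interaction energies differ by about the size of your error, in the right direction, you have the explanation without any new calculations.

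2. Check the UHF solutions. Compare ⟨S²⟩ and spin densities for the complex and isolated cation, and run a stability analysis. Restart from consistent orbitals if the states differ. Strong contamination in either can make UHF the worse choice, so treat ⟨S²⟩ more than roughly 0.2 above 0.75 as a warning, and compare the QRO and ROHF totals with your coupled-cluster values too.

3. If a gap survives, suspect the correlation HFLD leaves out. Correlation within each fragment changes its charge distribution and polarizability, which affects ionic hydrogen bonds even without charge transfer. Run DLPNO-CCSD(T) with local energy decomposition on two or three complexes and inspect the nondispersive correlation and triples terms. If they account for the gap, use that method for final energies or calibrate a correction for the series.

When you report corrected values, list the UHF minus QRO difference as a separate term, because the printed electrostatic, exchange and preparation components still sum to the QRO result.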